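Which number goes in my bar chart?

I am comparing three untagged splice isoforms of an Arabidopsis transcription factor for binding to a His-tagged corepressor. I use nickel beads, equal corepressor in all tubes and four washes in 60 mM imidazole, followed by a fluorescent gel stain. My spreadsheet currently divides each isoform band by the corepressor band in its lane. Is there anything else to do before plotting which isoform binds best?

Yes, run the corepressor through the procedure with no isoform, and compare its recovery with your other lanes over independent repeats. Those washes may remove tagged protein, and sometimes less is lost when a partner binds. Your best isoform would then get the biggest denominator, flattening the chart. The mechanism and frequency of this behavior are unsettled, which is why you need your own control.

Until you know that recovery is unaffected, plot this quantity:

Bound isoform = pmol recovered with corepressor − pmol recovered on beads without corepressor.

Get the amounts from a dilution series of each protein on that gel. Hold corepressor input, beads, washes and gel loading steady, and preferably try several isoform doses, each with a blank. Divide by your reference isoform's bound amount at the matching dose.

Put corepressor recovery in a second chart. If it only scatters around the no-isoform value, your existing ratio is fine. If it tracks isoform or dose, that ratio only describes what remained on the beads. Neither calculation gives an affinity, so check the ranking by immobilizing the isoforms through biotin.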